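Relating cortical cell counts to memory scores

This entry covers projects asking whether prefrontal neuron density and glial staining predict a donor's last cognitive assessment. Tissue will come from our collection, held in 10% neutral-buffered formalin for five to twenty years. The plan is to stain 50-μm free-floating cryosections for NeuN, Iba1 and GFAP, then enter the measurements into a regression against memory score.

1. Start with mouse anti-NeuN Abcam ab104224. This choice matters most, because it shows abundant neurons through twenty years of fixation. Rabbit ab177487 performs well at one year but detects almost nothing from five, and the regression would treat that failure as neuronal loss.

2. Balance fixation duration across memory scores. Even a working antibody gives somewhat fainter staining in older material, which can create or conceal an association.

3. Pilot steps 4 to 6, since results are not uniform across laboratories. Give adjacent sections of the longest-stored blocks either ab104224 or your customary antibody. Add briefly fixed cortex to verify the reagents and no-primary sections to reveal background.

4. Retrieve the antigen to improve binding. Stand tubes of sections in 10 mM sodium citrate with 0.05% Tween 20, pH 6.0, in boiling water for 20 minutes. Cool them on ice.

5. Apply ab104224 at 1:5,000 for 18 hours at room temperature, the conditions under which it is known to work.

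6. Use biotinylated anti-mouse IgG, then avidin-biotin complex, and develop for 10 minutes in glucose oxidase-nickel-DAB. Any rabbit primary in the pilot needs an anti-rabbit secondary.

7. Read the pilot. Retain your customary antibody if neurons are plentiful at both fixation extremes and no fewer than with ab104224. Switch if ab104224 shows more. If both fail only in old blocks, explore other antibodies, dilutions or retrieval. If the briefly fixed cortex is blank too, troubleshoot the reagents. The pilot exposes failure, but neither explains it nor excludes partial fading.

8. Interpret each stain separately. Iba1 drops by five years, while GFAP rises in some labs, so no shared correction applies. Cresyl violet fades too, and can confirm that neurons are present but cannot prove their loss.

9. Fit the regression within sets of donors matched for fixation time, using the antibody that passed the pilot.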